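Brain imagers might assume that identical scans, cleaned by identical software, give identical results. One popular denoiser, however, starts randomly, and reruns can reorder a ranking of cleaning methods. Error bars from a single run miss this spread.

Likewise, strong statistical support for slight interbreeding between two species can disappear when their relatives are included, possibly because one sequence represents each species poorly. Both analyses report uncertainty as though their setup were the only one possible.

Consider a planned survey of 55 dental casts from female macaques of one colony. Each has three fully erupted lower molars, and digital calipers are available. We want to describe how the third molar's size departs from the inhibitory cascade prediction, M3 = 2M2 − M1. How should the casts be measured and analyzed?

Here too a setup must be chosen, and its influence will be invisible in the resulting interval. The size measure takes the place of the random start or species list. Because crowns can lengthen and widen differently along a row, one measure could yield an overconfident "reduced" or "enlarged".

In one rodent species, length and area give opposite directions for the same third molars. Macaques may or may not behave likewise. These measures are not random draws to be averaged, and neither has proved better, so carry both through the analysis. Take replicate maximum lengths and widths, multiplying them for area. Calculate D = (M3 − 2M2 + M1)/M1 both ways for every cast, and present two means, each with its own 95% interval and stated direction.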